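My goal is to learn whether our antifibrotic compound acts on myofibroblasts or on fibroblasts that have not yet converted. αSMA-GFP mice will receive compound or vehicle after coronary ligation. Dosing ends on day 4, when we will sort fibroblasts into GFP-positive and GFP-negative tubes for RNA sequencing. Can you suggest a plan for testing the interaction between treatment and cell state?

That interaction is interpretable only if the tubes separate the states. At your endpoint, expect something like 80% of αSMA-containing cells to enter the GFP-negative tube, even though the green tube is fairly pure. A response confined to myofibroblasts could therefore appear in both. Stricter gates will not help.

1. Co-stain day 4 fibroblasts for GFP and αSMA in both arms. The expected shortfall comes from sparse evidence, and your compound might alter it.
2. Count the αSMA-positive cells that are green, the green cells that are αSMA-positive, and the nongreen cells that are αSMA-positive. Aim for above 90%, above 90% and below 10%, respectively.
3. If either arm fails, sort both by protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors. Keep green cells out of the antibody-negative tube.
4. Pilot RNA quality, use fixation-compatible kits, and verify αSMA and Acta2 separation. Then fit the interaction, accounting for mouse.

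A validated day 10 harvest would allow live sorting, but would address a later drug response.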